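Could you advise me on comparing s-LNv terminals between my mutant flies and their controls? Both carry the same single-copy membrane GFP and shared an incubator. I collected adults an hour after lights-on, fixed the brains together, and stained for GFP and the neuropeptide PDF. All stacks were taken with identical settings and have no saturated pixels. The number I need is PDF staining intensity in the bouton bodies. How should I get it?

These images arise when fixative holds PDF in place and antibodies reveal it. That treatment loses the boutons' slender filopodia even in well-preserved arbors, so protrusion counts need fresh, unfixed brains. You are measuring peptide in the bouton bodies, which remain, so use your stacks.

Working blind, outline boutons in the GFP channel, measure mean PDF intensity and subtract nearby background. Average within each brain, then compare genotypes. Membrane reporters and temperature may alter terminal remodelling, but you have already matched both.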